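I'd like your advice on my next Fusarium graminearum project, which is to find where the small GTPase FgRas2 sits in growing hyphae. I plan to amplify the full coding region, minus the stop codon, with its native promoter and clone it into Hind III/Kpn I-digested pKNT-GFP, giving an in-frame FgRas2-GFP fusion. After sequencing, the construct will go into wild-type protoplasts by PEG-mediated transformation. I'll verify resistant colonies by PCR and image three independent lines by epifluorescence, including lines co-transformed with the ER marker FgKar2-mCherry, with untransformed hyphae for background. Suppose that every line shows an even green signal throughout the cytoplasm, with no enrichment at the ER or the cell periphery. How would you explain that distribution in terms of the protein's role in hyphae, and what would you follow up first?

An even cytoplasmic signal would surprise me for a Ras protein, so my first thought is whether the tag has interfered with targeting. Ras proteins end in a CAAX motif. The cysteine is prenylated, the last three residues are removed at the ER, and the new end is methylated, usually with nearby palmitoylation helping the protein reach the plasma membrane. The prenyltransferase needs that motif at the extreme C terminus.

Your construct removes the stop codon and puts GFP directly after it. The fusion therefore cannot be prenylated and should remain soluble, giving just the pattern you describe. Three independent lines would all share that defect, and the ER marker would not reveal it. Normal growth would be no reassurance either, because the wild-type recipient still makes its own FgRas2.

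So I would draw no conclusion about the protein's role from this distribution, which is most likely a tagging artefact. First, rebuild it as GFP-FgRas2 under the native promoter, keeping the CAAX motif and stop codon intact. Check that it rescues an FgRas2 deletion and runs at full length on an anti-GFP blot, then image it beside a CAAX cysteine-to-serine mutant. I would expect the working fusion mainly at the plasma membrane, perhaps with some internal membrane signal, and the mutant throughout the cytoplasm.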